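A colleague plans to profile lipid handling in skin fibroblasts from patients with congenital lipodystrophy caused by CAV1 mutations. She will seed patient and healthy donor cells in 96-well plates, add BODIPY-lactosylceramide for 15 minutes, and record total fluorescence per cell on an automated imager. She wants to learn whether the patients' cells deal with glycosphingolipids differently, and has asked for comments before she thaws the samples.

A short pulse with a brightness readout is the standard uptake assay, but it says little about the lipid's eventual destination. Certain immortalized mouse embryonic fibroblasts lacking caveolin 1 appear normal at 15 minutes and nevertheless accumulate glycosphingolipid in late endosomes or lysosomes when loaded for hours. Laboratories do not all agree even about mouse cells, and patient fibroblasts need a test of their own.

I recommend one pilot plate with passage-matched patient and donor cells. She should add 5 µM probe on albumin for 3 hours at 37 °C, wash, and allow a 1-hour chase at 37 °C. Live images with 20 nM LysoTracker Deep Red will give the share of probe signal in acidic compartments, which should be scored without knowledge of diagnosis. Her original pulse and an ice-binding condition belong on that plate as controls.

If labeling is comparable and patient cells show greater overlap only after the long incubation, she should use it across the collection, then restore near-normal caveolin 1 expression before attributing the difference to the mutations.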